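Dear Mira,

Chemists use hydrochloric acid to strip a protecting group from a molecule. On certain electron-rich rings it also swaps bromine for chlorine, probably by reversing the bromination, and proton NMR can miss the impurity. A step trusted to do one thing has made a second product, which the readout fails to distinguish. Now consider your plan.

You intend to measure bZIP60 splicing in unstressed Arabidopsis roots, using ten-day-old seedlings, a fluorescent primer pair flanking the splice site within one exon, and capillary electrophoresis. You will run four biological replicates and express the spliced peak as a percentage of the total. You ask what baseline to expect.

Your polymerase corresponds to the acid, the folded splice site to the sensitive ring, and sizing to the NMR. Expect a small, reproducible spliced-size peak even if nothing was spliced, because PCR can generate one from unspliced template, probably at its double hairpin. Your whole baseline could be false.

The chemists can change acids, but you must measure the error. Amplify genomic DNA alongside, matching template input and cycling, and subtract its signal before claiming any splicing. Check both peaks with template dilutions, too. If detecting the small one saturates the large one, abandon percentages. Process roughly 1 to 1,000 copies of in vitro transcribed spliced RNA like your samples, and report background-corrected copies per microgram.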